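Can the thing you add remove the thing you came to study? Pour liquid nitrogen on a feeding aphid, hoping to freeze its mouthparts inside a leaf cell, and the stream tends to knock the insect away, pulling out the very marker you wanted to locate.

Deposit an ionic liquid on thin carbon to see how it spreads, and larger doses can displace the coating, leaving you measuring droplets on the support. Both attachments hold until the test itself arrives.

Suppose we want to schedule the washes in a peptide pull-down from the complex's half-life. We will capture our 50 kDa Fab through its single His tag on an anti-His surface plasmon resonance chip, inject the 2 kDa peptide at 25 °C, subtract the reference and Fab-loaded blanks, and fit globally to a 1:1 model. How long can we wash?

Our Fab is the coating, and the peptide is what we pour on. By an unproven mechanism, binding appears to release extra Fab, which peptide-free blanks cannot correct. Losing 1% cancels a quarter of the maximum signal. The fit should then overestimate kd, and we would rush our washes needlessly.

So look first for sagging association or negative tails that grow with concentration. If you find them, and binding to the reference isn't responsible, fit the phases separately. Cut association before the downturn, and fit dissociation to an exponential plus an offset that may go negative. Schedule from ln 2/kd only if kd holds steady when you shift the fitting window.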